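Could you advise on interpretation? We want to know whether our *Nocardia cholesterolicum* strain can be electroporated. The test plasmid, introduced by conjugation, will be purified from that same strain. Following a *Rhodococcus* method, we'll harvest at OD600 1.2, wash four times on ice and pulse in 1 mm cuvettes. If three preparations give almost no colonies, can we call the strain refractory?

Restriction is the usual suspect, but your plasmid will already carry the host's own methylation. My concern is that all three attempts share a treatment chosen for a different organism. If such a treatment makes cells aggregate, many probably escape whatever is applied next, and repetition merely repeats the handicap.

Here, washing on ice can make *N. cholesterolicum* clump, probably hindering both DNA access and even pulsing. Bare plates would show only that this preparation fails, and you might abandon a usable strain.

Room-temperature washes can reduce the clumping and yield many more transformants, though this rests on one strain. Before concluding anything, divide a culture and wash half cold and half at room temperature, three times in water and once in 10% glycerol. Match the final densities and chill both equally before pulsing. Compare clumping under the microscope and colonies per microgram, corrected for the fraction plated, then repeat with independent cultures.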